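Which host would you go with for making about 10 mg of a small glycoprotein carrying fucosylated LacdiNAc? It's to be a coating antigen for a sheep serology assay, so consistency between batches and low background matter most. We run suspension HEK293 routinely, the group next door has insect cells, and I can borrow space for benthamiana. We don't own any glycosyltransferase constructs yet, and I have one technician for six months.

I'd use your suspension HEK293. You already run it, 10 mg is usually within reach from a litre or two, and it lacks the core α1,3-fucose and xylose that antibodies in parasite-exposed sheep can recognise.

- In the first month, order the secreted, His-tagged antigen, human B4GALNT3 and B4GALNT4, and FUT4 and FUT9 as candidate fucosyltransferases. Book glycan MS now.
- In months two and three, test the four enzyme pairings in 30 mL serum-free cultures. Start with 1 µg DNA per mL, split 60:20:20 between antigen, GalNAc transferase and fucosyltransferase, and harvest around day five. Choose by MS/MS, because lectins won't reliably distinguish your motif from Lewis X, the likely side product. If that dominates, raise the GalNAc transferase share.
- In month four, scale up and purify by nickel affinity and size exclusion. Check that your medium doesn't strip the resin.
- Keep the last two months for a repeat batch and validation with known positive and negative sera, titrating the coating from 0.5 to 2 µg/mL.

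Your best protection against batch variation is to make one pooled lot and freeze aliquots at minus 80 °C. At 100 ng per well, 10 mg coats about a thousand plates. A stable pool is worthwhile only if you expect repeated production.

Make a matched control antigen without added transferases to reveal antibodies against the backbone, tag or contaminants. Check its glycans too, since HEK293 puts some fucosylated LacdiNAc on certain proteins naturally. Use a protein-free blocker, because cow's milk glycoproteins carry LacdiNAc and can compete for antibodies or raise background.

I'd switch to benthamiana if HEK gives poor yield or too little motif by month three. It can make this glycan, but you would want a line lacking core xylose and fucose, and GalNAc trimming can be troublesome. There I'd use Schistosoma mansoni FucTD or FucTE, since hybrid pufferfish FucT9a can leave substantial fucosylated GlcNAc without GalNAc. Check your protein by MS, because GalNAc lectin binding is lost with either product. Insect cells come last, as they shorten the antennae you need, and High Five cells in particular add cross-reactive core fucose.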